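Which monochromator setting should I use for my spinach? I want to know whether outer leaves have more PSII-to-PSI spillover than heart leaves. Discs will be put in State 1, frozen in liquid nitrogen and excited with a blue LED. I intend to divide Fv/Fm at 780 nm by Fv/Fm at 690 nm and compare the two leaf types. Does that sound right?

Your quick ratio would overstate spillover. Direct PSII emission mimics transfer, and going further out doesn't help: in State 1 spinach, Fv/Fm bottoms out near 750 nm and climbs towards 780 nm.

Measure it every 10 nm across 730–780 nm and try the lowest point. With A as your ratio, calculate S = (A − γ)/(1 − γ) there and at 780 nm. Show results for direct PSII shares of Fm, γ, of 0–0.20 (workable at 760 nm, but no ceiling). Call outer and heart leaves different only if the gap survives giving each its own γ.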